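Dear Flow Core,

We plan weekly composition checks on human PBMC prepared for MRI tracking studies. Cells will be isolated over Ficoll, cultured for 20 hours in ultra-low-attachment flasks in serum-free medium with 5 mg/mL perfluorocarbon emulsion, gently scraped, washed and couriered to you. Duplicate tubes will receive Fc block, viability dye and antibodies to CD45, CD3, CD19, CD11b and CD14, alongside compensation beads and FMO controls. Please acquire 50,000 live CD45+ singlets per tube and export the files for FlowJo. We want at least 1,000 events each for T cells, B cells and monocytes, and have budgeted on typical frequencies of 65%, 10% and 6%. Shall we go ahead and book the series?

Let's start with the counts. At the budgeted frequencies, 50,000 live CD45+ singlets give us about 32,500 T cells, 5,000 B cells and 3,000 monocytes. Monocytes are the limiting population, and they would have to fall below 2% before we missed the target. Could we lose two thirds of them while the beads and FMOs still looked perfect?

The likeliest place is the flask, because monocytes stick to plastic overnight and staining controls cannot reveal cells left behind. Low-attachment plastic and scraping help, but our 6% is a typical figure that has not been measured after labelling. Does it hold once monocytes have fed on droplets overnight?

We cannot reason our way to that number. What has been found experimentally is that perfluorocarbon labelling can lower the measured CD11b+CD14+ share roughly tenfold, despite careful harvesting and normal viability. That estimate rests on few donors, and it is unclear whether the cells stick more or hide their CD14. Lymphocytes change much less, but our 3,000 monocytes could become a few hundred.

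So let's pilot before booking, with labelled and unlabelled cultures from several donors sent by the usual courier. Allowing for monocytes as low as 0.3%, we should stain enough to collect about 350,000 live CD45+ singlets per tube, then fix the weekly count from the lowest labelled frequency.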